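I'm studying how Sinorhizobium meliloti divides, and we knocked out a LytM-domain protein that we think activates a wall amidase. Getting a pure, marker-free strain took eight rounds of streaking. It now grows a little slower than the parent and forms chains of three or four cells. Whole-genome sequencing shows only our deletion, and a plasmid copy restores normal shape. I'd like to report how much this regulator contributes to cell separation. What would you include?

I would include a comparison with newly made mutants. Separation defects can fade substantially within five or so passages without a detectable suppressor, and neither sequencing nor complementation excludes that. This is known from one species' amidase, so check whether your regulator behaves similarly.

Remake the knockout, freezing and examining several independent colonies immediately, especially tiny ones. Streak them and the parent eight times, then compare first and last stocks together for growth and the full range of chain lengths. If the longest chains vanish or growth improves, report both states and base severity on the earliest.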